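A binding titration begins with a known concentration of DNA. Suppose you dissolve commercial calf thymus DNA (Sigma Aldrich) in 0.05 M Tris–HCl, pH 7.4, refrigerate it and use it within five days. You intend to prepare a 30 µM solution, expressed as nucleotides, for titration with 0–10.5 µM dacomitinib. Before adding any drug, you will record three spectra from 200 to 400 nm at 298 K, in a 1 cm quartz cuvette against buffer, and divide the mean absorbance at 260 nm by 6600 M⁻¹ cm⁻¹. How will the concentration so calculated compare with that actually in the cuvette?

The calculated concentration will agree closely with the actual one, probably to within a few percent.

The coefficient of 6600 M⁻¹ cm⁻¹ applies to double-stranded calf thymus DNA per mole of nucleotide, which is the unit you want. A 30 µM solution in a 1 cm cuvette will give an absorbance of 0.198, comfortably within the instrument's working range. Tris absorbs very little at 260 nm and is subtracted by the blank, and the DNA will remain double-stranded over five refrigerated days in this buffer.

Because the DNA comes from tissue, you might wonder whether residual protein inflates the reading. A rough calculation settles this. At about 330 g per mole of nucleotide, 30 µM DNA is about 10 µg/mL. Even 5% protein by mass would be only 0.5 µg/mL. A typical protein at 1 mg/mL has an absorbance of roughly 0.5 at 260 nm, so this amount would add about 0.0003, less than 0.2% of the signal. A 5% error would require roughly twice as much protein as DNA, far beyond what a purified commercial preparation contains.

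Dividing the mean absorbance by 6600 therefore gives a sound starting concentration for the titration. It also reflects what actually dissolved, regardless of any water or salt weighed with the fibres. If you read 0.198, use 30 µM nucleotides, equivalent to 15 µM base pairs.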